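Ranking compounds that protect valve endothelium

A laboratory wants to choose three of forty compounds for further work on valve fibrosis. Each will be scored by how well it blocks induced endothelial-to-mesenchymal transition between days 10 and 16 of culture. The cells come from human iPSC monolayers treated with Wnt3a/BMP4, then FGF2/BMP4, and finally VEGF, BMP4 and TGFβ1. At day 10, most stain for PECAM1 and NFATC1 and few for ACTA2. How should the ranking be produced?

Percent inhibition is 100 × (I − D)/(I − U), where I, D and U are the ACTA2-positive fractions in induced, compound-treated induced and uninduced wells. Every score therefore depends on U staying low. Cells specified with BMP4 and TGFβ1 can look endothelial on day 10 and turn mesenchymal unprompted by day 16, probably because both factors promote the transition. The denominator then shrinks, and noise can reorder the compounds.

Unless the batch has proven stable, derive it again before screening:

1. Replate day-4 progenitors on Matrigel at 100,000 cells/cm², with 10 µM Y27632 for one day.
2. Specify in E6 with 100 ng/mL VEGF-165 alone, feeding on alternate days.
3. From day 10, maintain that dose in uninduced wells. Elsewhere, replace VEGF with 100 ng/mL FGF2 and 50 ng/mL TGFβ1.

Run a compound-free pilot first, since the recipe rests on one cell line and results, including drift timing, vary between laboratories. Begin ranking only when day-16 controls retain their day-10 cobblestone shape, PECAM1 and nuclear NFATC1, without markedly increased COL1A1, POSTN, CDH2 or TWIST1.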